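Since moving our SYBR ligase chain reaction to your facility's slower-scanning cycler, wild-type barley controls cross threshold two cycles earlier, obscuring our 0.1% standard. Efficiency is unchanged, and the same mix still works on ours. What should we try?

Try shortening the read hold first. A slower scan generally keeps the plate at the read temperature for longer, and the ligase probably keeps joining briefly bound probes even 5 to 10°C above their predicted melting temperatures. Matched probes are already ligating almost completely, while slow mismatched and template-independent ligation keep accumulating. That would bring wild type forward without changing efficiency, and ten extra seconds per cycle could hide a 0.1% standard.

Time that step on both machines, including the scan, and cut the programmed hold to the shortest that reads reliably. Select SYBR-only acquisition if it is offered. If you read during ligation, move the read to a separate step, often around 75°C, and keep that brief too. Use a melt curve to choose the highest read temperature that leaves the product paired. Shortening the ligation hold can also help.

The next possibility is that our block runs slightly cooler or ramps more slowly, making ligation less stringent. Match the ramp rates where possible and try ligating 1, 2 and 3°C higher, then reading 1°C higher, keeping whichever gives the widest gap between wild type and the 0.1% standard.

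Also consider whether plates now wait longer before starting, since the ligase has some activity during transport and queuing. Keep them on ice and add the enzyme just before loading.

To separate these quickly, first check your existing runs. If the standards also moved two cycles, the gap is intact and you should reset the baseline and threshold. Otherwise, run wild type, the 0.1% standard and no-template controls in quadruplicate on our machine with the original and shortened holds, keeping the handling identical. Recovery with the shorter hold confirms timing. If it makes no difference, give a plate the same journey and wait, then run it on yours. Early background there implicates handling, while a normal result points to our block.

Should the gap stay too narrow, try halving the ligase, or shortening one probe on each strand to melt 3 to 4°C below its neighbour so it binds less during the read. Keep samples needing 0.1% sensitivity on your own cycler until the standard and wild-type replicates separate cleanly here.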